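The force under a walker's feet takes less than a stride to finish diverging from that of a similar stride. Sideways pressure position takes up to two strides. Researchers who estimate stability with one fitting window therefore include a plateau for one signal or cut short the other's rise.

Cortisol sensors built from short DNA strands have a comparable problem. A strand can give a clear signal at one temperature and none at another while still binding, probably because its starting shape changes. A single-temperature screen can discard it. The mechanisms are unrelated, but in both fields a common setting serves its subjects unequally.

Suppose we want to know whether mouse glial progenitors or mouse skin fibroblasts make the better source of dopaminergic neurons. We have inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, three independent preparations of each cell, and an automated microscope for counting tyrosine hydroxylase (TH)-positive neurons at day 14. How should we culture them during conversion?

Two candidates of different origin are about to be ranked, and any single condition will flatter the one whose needs it better meets. The cell types correspond to the signals or strands, and the medium to the window or temperature. A fibroblast recipe might therefore make us reject the glia unfairly. Unlike a fitting window, it cannot be revised afterwards.

Human cells suggest where to look. Their glial progenitors reach roughly twelvefold higher TH efficiency in B27/Neurobasal with growth factors and doxycycline than in NDiff227 with CHIR99021, SMAD inhibitors and valproate. Adult human fibroblasts instead benefit from CHIR99021 and prefer DMEM/F12:Neurobasal with N2. For mice, this is only a suspicion. Cross those three bases with full cocktail, cocktail lacking CHIR99021, and no cocktail, in every preparation. The TH counts should reveal whether preferences differ. Then compare each cell type in its own best medium.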